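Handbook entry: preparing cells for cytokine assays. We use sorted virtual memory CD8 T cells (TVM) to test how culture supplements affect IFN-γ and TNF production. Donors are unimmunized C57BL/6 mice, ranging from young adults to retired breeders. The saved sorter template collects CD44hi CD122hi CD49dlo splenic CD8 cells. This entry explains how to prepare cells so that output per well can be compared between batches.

Separate the cells by Ly49 before plating. The saved template also collects Ly49+ regulatory CD8 cells (Tregs), and Helios+ Tregs make little or no IFN-γ or TNF. They peak at about 10–12 months while TVM continue to accumulate, so wells with equal cell numbers can contain unequal numbers of responders. Donor genotype matters too, since only TVM appear to require T-bet.

1. Give anti-Ly49C/F/I/H (14B11) its own channel, so that both populations remain visible. It mainly detects Ly49F on these cells. Add Ly49A and Ly49G2 when purity is critical, because they mark some cells that it misses.
2. Select live singlet CD3+ CD8β+ lymphocytes, followed by CD44hi and then CD122hi CD49dlo cells. This removes naive cells and most antigen-experienced cells.
3. Divide that gate into Ly49− TVM and Ly49+ cells. This is the step that matters most. Use naive CD8 cells and NK cells to place the boundary, because they show negative and positive staining.
4. Collect and plate the fractions separately for every donor, so that differences in composition are not mistaken for differences in function.
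5. Fix an aliquot and stain for Helios, which should be strongly enriched on the Ly49+ side. Do not substitute Foxp3, which does not identify these Tregs.
6. Record each donor's Ly49+ fraction, f, because no single correction fits all mice. Log TVM frequency as the original gate frequency × (1 − f), along with cells per spleen. Use more donors beyond 20 months, when variation is wide.
7. Label the positive tube "Treg-enriched." It includes Ly49+ Helios− cells of unresolved identity that can make cytokines.

Not all labs find the same pattern, so compare Helios and cytokine output between the fractions in your first batches. Validate other strains separately, because their Ly49 receptors differ.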